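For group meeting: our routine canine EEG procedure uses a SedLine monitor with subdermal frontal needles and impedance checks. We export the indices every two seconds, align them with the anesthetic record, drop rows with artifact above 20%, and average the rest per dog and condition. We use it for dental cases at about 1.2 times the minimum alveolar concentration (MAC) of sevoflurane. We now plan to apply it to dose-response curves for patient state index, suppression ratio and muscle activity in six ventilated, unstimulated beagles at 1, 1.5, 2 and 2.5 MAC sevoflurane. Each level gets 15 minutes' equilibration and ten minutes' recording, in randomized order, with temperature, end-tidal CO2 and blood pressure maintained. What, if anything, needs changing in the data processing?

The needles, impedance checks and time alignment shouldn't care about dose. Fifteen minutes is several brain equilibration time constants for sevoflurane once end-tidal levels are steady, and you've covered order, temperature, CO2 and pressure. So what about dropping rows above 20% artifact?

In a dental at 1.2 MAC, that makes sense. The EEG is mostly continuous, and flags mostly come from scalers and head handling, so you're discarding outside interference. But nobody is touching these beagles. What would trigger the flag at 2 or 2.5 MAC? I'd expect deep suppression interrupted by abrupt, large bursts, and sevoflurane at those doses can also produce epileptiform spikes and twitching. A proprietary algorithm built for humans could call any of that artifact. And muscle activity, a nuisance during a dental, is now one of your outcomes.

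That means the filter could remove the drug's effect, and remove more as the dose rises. Which way would that bend the curves? Losing bursts would push suppression ratio up, while losing flat stretches, which a detector could mistake for a lost signal, would pull it down. We can't settle that by thinking about a proprietary algorithm. It took an experiment to find that heavily suppressed EEG in motionless dogs is sometimes flagged, so the danger is throwing away the deepest periods. At 2 and 2.5 MAC, suppression ratio would then read too low and patient state index probably too high, and a dog could lose most of a recording. The evidence is thin and the flagging is inconsistent, so a low artifact score doesn't rule out deep suppression either.

So I'd stop dropping rows on artifact percentage alone. Save the raw EEG, read flagged stretches alongside muscle activity and impedance, and exclude only identifiable technical faults. A nearly flat trace with quiet muscles and good electrode contact points to suppression and stays in. Then plot the curves with and without the old 20% rule, noting the rows it removes for each dog and dose, which will show whether this is happening in your beagles. The export, alignment and per-dog averaging can stay as they are.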